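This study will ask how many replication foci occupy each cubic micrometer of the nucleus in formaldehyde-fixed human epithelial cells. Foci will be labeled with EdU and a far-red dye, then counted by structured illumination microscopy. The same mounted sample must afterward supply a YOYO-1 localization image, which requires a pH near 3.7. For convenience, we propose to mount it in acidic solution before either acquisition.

**Preparation.** We will drop the acidic mount, because nuclear volume is our denominator. Fixed HeLa nuclei plunged into acidified water lose roughly 40% of that volume, which would raise an unchanged count to about 1.7 times its true density. They distort far less when the pH falls over hours. Samples will therefore be sealed in newly mixed PBS containing glucose oxidase (0.5 mg/ml), catalase (40 µg/ml) and glucose (10% w/v). They will stand for three to five hours, with pH followed in a companion mount.

**Verification.** The benefit is known for HeLa at confocal resolution, and structured illumination could reveal finer distortion. Using a 12-minute pulse of 10 µM EdU, we will compare volume and nearest-neighbor focus spacing in confocal stacks of identical nuclei, first in plain PBS and then after acidification. About a tenth fewer foci should be detectable afterward, so slightly wider spacing will not be read as swelling or as ruling out contraction.

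**Reporting.** We will acquire the structured illumination stacks in plain PBS before sealing and calculate focus density from those, reserving the slowly acidified mount for the DNA map.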